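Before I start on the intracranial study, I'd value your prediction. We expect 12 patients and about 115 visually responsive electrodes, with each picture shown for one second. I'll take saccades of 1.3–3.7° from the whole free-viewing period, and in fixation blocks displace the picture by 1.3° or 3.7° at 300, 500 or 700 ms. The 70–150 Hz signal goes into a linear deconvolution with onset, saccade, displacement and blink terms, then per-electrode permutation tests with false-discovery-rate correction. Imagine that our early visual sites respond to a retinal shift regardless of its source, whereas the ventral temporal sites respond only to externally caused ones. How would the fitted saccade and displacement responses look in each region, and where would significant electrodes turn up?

Following a retinal shift through to its fitted response, I first ask whether its activity could be assigned to picture onset instead. Variable saccade times and three displacement delays let the deconvolution separate these overlapping responses, so I expect little leakage.

I then wonder about timing, because saccades span the trial while displacements occupy only 300–700 ms, and a linear model does not capture changing adaptation. However, saccades are scarce just after onset, and many will fall within or near that window. Timing would have to almost abolish ventral responses while sparing early visual ones, which seems unlikely. Refitting with only the 300–700 ms saccades as the term of interest would check it.

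Finally, eye muscle activity can enter the 70–150 Hz band, but mainly near the temporal pole, as a brief spike during the movement. It is unlikely to mimic a delayed visual response across these sites.

I therefore predict clear, broadly similar positive saccade and displacement responses in early visual cortex, with many electrodes significant for both. Ventral temporal sites should show a somewhat later displacement response and a nearly flat saccade response. Significant saccade electrodes should thus concentrate in early visual cortex, displacement electrodes should appear in both regions, and a direct displacement-minus-saccade contrast should be significant mainly ventrally.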